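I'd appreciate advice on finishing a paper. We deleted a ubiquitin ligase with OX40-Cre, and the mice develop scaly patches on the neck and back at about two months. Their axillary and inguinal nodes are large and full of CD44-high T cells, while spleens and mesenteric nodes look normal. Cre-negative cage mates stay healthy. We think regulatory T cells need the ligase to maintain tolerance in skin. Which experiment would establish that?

First find out whether the disease starts in T cells at all. Your Cre line is also widely active in normal epidermis and hair follicles, so the ligase is presumably missing from keratinocytes. An epidermal defect could activate T cells secondarily, and enlargement confined to skin-draining nodes fits that explanation. Healthy cage mates cannot settle it.

1. Make reciprocal chimeras. Give irradiated, congenically marked, Cre-negative hosts either mutant marrow or Cre-positive marrow with wild-type ligase alleles. Also give wild-type marrow to mutant and control hosts. Confirm chimerism at eight to twelve weeks and keep scoring lesions.
2. Use Rag-deficient recipients for the mutant marrow and its control if surviving host Tregs could conceal disease.
3. Measure deletion in sorted keratinocytes and T cells, since alleles differ in sensitivity. Use B cells to check for inherited deletion, because skin biopsies can mislead.

If lesions follow the host, suspect the epidermis. If they follow the donor, proceed to purified T cell transfers, using large numbers to limit lymphopenia-driven activation, before making claims about Tregs.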